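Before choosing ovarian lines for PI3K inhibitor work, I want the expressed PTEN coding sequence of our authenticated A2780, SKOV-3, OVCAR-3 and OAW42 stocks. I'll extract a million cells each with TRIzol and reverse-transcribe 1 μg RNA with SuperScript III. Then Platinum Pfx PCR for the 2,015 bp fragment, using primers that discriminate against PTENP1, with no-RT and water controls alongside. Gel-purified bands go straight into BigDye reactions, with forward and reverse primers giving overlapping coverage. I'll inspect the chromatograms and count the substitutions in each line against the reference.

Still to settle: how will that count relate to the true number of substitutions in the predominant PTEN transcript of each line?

A Sanger peak reports the base carried by the bulk of the molecules in your band, so a false substitution has to occupy a substantial share of that population, roughly 15 to 20% even to give a convincing secondary peak.

SuperScript III and Pfx will both make occasional copying errors. However, 1 μg of RNA represents roughly tens of thousands of cells, and even an aliquot of the cDNA should supply hundreds to thousands of full-length PTEN templates. A first-cycle error would then occupy well under 1% of the product, with other errors scattered across different positions. They would matter if you sequenced individual clones or amplified from just a few molecules. With direct sequencing of a robust band, a wild-type line will simply read as wild type.

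PTENP1 could contribute reproducible differences, and a no-RT control would not reveal its transcript. Your discriminating primers address that, and any leakage would be recognizable as a set of mixed peaks at the positions where the pseudogene differs.

Something could also be hidden: an allele with a premature stop may be depleted by nonsense-mediated decay. That limits what you can say about genomic genotype, but it doesn't distort your reading of the predominant transcript.

Your count should therefore equal the true number of substitutions in the predominant PTEN coding sequence of each line, including zero where there are none, with no correction for polymerase error. Count calls supported by clean reads in both directions, using internal primers to span the fragment, and list reproducible double peaks separately as mixed transcripts. Record insertions and deletions too, because a line with no substitutions can still have defective PTEN, which matters for your inhibitor work.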